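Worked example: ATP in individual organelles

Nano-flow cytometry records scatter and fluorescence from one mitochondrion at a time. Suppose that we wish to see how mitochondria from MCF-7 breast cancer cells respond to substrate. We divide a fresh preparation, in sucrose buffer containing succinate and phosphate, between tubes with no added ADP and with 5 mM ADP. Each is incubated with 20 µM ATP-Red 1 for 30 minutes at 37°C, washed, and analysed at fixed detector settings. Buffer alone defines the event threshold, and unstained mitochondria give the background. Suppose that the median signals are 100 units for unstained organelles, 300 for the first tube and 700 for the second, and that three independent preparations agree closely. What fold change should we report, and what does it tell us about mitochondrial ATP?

The unstained signal contributes to both readings and must be subtracted first. This leaves 200 units without ADP and 600 with it, a ratio of 3.0. The uncorrected ratio of about 2.3 understates the change in probe fluorescence.

The added ADP could in principle light up the probe directly, since it shares ATP's ribose and adenine. However, efficient opening of ATP-Red 1 depends on the triphosphate as well, and its responses to ADP and AMP are much weaker. External nucleotide is also washed away before reading. To explain the result, retained ADP or AMP would have to give twice the entire baseline probe signal. A minor contribution is possible, but one that large is unlikely.

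The fate of the ATP matters more to the interpretation. Succinate oxidation drives phosphorylation of incoming ADP, but the translocase exports one ATP for each ADP admitted, so most of the product leaves and is discarded in the wash. Adenylate kinase can also make ATP from ADP outside the matrix. The instrument sees only the probe signal remaining with each organelle. Exchange alone cannot enlarge the matrix pool, but over 30 minutes external nucleotides can replenish it through net uptake, while organelles warmed in phosphate without nucleotides tend to become depleted. A higher retained signal is therefore reasonable, and may partly reflect loss from the comparison tube.

The result to report is a 3.0-fold increase in background-corrected median ATP-Red 1 fluorescence with ADP. The likeliest reading is that a typical ADP-supplied mitochondrion retains more ATP. The figure does not measure total ATP made or its rate of synthesis, and it equals the change in ATP content only if the probe responds proportionally and loads equally in both tubes. An ADP tube containing oligomycin would show how much of the rise depends on ATP synthase.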